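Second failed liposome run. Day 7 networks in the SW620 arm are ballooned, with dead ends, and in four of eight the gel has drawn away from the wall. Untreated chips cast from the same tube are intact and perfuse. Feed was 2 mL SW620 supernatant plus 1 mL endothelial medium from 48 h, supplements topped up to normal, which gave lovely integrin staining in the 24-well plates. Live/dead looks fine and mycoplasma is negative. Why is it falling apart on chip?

My best bet is that the supernatant is too strong. At two thirds of the feed, it keeps vessels widening instead of stabilising, and the gel may pull away through fibroblast contraction, vessel collapse or fibrin breakdown. Integrin staining can keep rising at doses that ruin perfusion, so your plates wouldn't have warned you.

Next run, reverse the ratio: 1 mL supernatant plus 2 mL endothelial medium from 48 h. The limit for SW620 may differ, so try 20% too and choose by perfusion. Omit VEGF and FGF after 24 hours, including from controls, keeping other supplements normal. Withdrawal isn't always needed, so compare keeping them in. If the supernatant is spent, collect after just 24 hours on subconfluent cells, since topping up supplements doesn't correct acidity or low glucose.

Before spending more liposomes, try that on a few chips alongside your current schedule with and without aprotinin (100 KIU/mL, in controls too). If aprotinin rescues both gel and vessels, fibrinolysis was the main problem. If the gel holds but vessels still balloon, it's overstimulation. A gel that still pulls away and looks dense suggests contraction, so reduce any fibroblasts or precoat with polydopamine.

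Confirm dextran perfusion and integrin staining on chip before dosing. If perfusion stays poor, use normal medium until the networks perfuse, around day 5 or 6, then give 25% supernatant for 24 to 48 hours. If the gentler exposure loses your integrin signal, try the original strength for just the final 24 hours and recheck perfusion.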